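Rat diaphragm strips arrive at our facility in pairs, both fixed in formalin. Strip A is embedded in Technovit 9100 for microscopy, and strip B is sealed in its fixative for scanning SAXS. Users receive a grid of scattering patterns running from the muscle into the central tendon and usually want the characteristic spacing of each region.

1. Keep native fitting windows, because the scanned strip has seen only formalin. Collagen peak loss with muscle peaks at roughly 1.4 times native q is a concern after Technovit embedding.
2. Fit two equatorial Gaussians plus background near 0.17 and 0.30 nm⁻¹, and calculate d = 2π/q. Check for a √3 position ratio, which supports the muscle assignment.
3. Locate tendon by its fifth and sixth meridional orders, near 0.47 and 0.56 nm⁻¹, and calculate D = 2πn/q. These orders avoid overlap with muscle peaks.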